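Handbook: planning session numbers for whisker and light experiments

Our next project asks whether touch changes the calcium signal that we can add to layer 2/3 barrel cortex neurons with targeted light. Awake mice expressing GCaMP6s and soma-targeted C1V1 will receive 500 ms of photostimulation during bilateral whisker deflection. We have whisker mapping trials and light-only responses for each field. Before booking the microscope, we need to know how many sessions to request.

These signals arise as touch excites some cells and recruits inhibition across the network. Well-driven, contralateral-preferring targets still reach about the sum of their separate responses. Untuned and ipsilateral-preferring targets fall roughly 0.1 ΔF/F short.

1. Classify targets from the mapping trials, because class sets the expected effect. Use the area under the ROC curve (AUC) between sides for preference, and 2 × AUC − 1 for stimulus versus blank for responsiveness.
2. Define D = P + S − C from the light, sensory and combined means. Expect zero in well-driven cells and 0.1 elsewhere. Discounting every cell would budget for an effect that driven cells lack.
3. Size the experiment on the other cells. For 80% power at two-sided 5% significance, use n ≈ 8 × (SD/D)² + 2. Assuming SD = 0.1 gives ten independent groups, or 34 if D is 0.05.
4. Add sessions for comparing classes, since only about one cell in seven prefers the contralateral side.
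5. Pilot all three conditions with interleaved blanks, because these starting values rest on limited evidence.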